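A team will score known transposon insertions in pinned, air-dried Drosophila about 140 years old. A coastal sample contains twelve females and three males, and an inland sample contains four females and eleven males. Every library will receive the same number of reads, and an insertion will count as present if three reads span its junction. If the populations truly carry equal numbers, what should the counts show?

The groups differ in their share of large bodies, and detection depends on how much DNA survives. Larger bodies probably take longer to dry, giving decay more time, so extra tissue need not mean extra information.

Here the larger flies are the females, concentrated on the coast. Short fragments and patchy coverage would hide their junctions, so the coastal count may come out lower and suggest a geographical difference that does not exist.

Weak libraries should thus be expected mainly from females, perhaps a third to a half of them or more, whereas even 1 mg males can give good genomes. Because other laboratories' experience is mixed, the team should compare autosomal coverage between the sexes within each site. It should hold most spare sequencing for females, top up genomes below 10× depth or 80% breadth where unique molecules remain, and compare only autosomal junctions, at matched depth and fragment length.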